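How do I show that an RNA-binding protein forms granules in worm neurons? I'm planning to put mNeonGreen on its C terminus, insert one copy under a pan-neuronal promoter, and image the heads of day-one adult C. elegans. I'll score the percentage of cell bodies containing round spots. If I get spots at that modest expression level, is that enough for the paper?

**Best answer:** No, because mNeonGreen produces spots in some of those cell bodies without any partner. Using one copy weakens them but doesn't remove them. Build your fusion with monomeric EYFP (check for A206K), which alone stays diffuse even when overexpressed. If you already have the green fusion, compare it across many cells with free mNeonGreen, matching promoter, expression, neurons and age. Similar spots raise suspicion without disproving yours. Whatever that comparison shows, describe your granules as possible tag artefacts until they also appear with mEYFP or by antibody staining of the untagged protein.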